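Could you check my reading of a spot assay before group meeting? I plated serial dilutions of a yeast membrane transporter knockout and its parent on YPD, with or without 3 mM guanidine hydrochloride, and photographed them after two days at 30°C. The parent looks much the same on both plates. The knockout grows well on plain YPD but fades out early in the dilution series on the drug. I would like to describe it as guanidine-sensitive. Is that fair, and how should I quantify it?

Yes, that is fair. These assays become hard to read at around 22°C, where 3 mM guanidine can suppress diluted wild-type cells and leave you without a useful reference. You incubated at 30°C, and your parent grew normally, as expected at that temperature. Keep your dose and score the plates in the ordinary way.

1. Repeat the assay from independent cultures, matching the starting densities and keeping both strains on each plate.

2. Measure growth at one time point, using background-corrected spot intensity at a dilution that has not saturated. Where colonies are separate, you can use counts corrected for dilution instead.

3. Divide each strain's value on guanidine by its value on plain YPD. Report the knockout's ratio beside the parent's, with the variation among replicates.

4. Restore the transporter gene and check that tolerance returns, which ties the phenotype to your deletion.

A reproducibly lower ratio supports the description you propose. Any further claim that Hsp104 is responsible would require an HSP104 deletion to produce the same defect in your knockout without drug.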